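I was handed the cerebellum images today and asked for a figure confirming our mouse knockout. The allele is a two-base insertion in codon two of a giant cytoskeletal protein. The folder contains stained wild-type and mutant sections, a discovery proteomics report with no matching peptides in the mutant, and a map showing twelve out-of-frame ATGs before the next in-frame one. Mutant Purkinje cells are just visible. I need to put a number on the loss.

I can't assume those cells are empty. Such early frameshifts can leave up to around a tenth of the protein, probably by downstream initiation. Twelve intervening ATGs needn't prevent that, and proteomics could miss it. That estimate comes from only one protein, so I need my own measurement. I'll request an independent gene deletion, confirm its transcript is gone, and stain null (N), mutant (M) and wild type (W) together. Unsaturated means will give me the fraction left, (M − N)/(W − N). Meanwhile, my legend will say "strongly reduced, with possible residual protein."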